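A signal that escapes its compartment can make bystanders look like participants. In some enzyme selections, each gene sits in a liposome and is copied only if its enzyme supplies a nucleotide. Inactive genes nearby get copied too, probably because the nucleotide leaks across membranes. Copying therefore doesn't prove that an active enzyme was present.

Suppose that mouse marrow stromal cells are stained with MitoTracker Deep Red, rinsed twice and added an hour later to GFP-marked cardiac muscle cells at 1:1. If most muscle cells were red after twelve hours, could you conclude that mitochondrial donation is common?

Again, a small, mobile molecule is vouching for something much larger.

| Role | Liposomes | Co-culture |
|---|---|---|
| Thing sought | Active enzyme | Donor mitochondrion |
| Traveller | Nucleotide | Dye |
| Bystander | Inactive gene | Resident mitochondrion |

Leaked dye could stain the muscle cells' own mitochondria and exaggerate donation, so the conclusion isn't safe.

The liposome remedy is a tighter membrane, but here you let loose dye leave before mixing, which takes about a day. Stain the day before, wash five times, rest attached donors in dye-free medium overnight to 24 hours, and wash twice at harvest. That timing comes from human brain cells, so test it in these. Filtered medium conditioned by rested donors for twelve hours should leave muscle cells no brighter than medium from unstained donors does.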